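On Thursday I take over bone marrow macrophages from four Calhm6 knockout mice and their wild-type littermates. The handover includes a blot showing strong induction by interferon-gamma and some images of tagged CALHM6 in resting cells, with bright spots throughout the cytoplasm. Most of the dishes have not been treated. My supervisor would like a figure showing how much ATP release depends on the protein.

Those cytoplasmic spots matter more than the strong band, because they suggest that little CALHM6 is on the surface before recruitment. That probably explains why a short chelation step, so effective with CALHM1, fails to separate these genotypes.

Thursday's plate will therefore stay in DMEM with its 1.8 mM calcium. From the untreated dishes, I will put 150,000 cells into each well of a 48-well plate. All wells get 1 mM ARL 67156 to limit ATP hydrolysis, and half simultaneously get poly(I:C) at 50 µg/ml plus LPS at 100 ng/ml. Then I must leave that same medium in place for three hours at 37°C so that slow release can add up.

Luciferase and nanomolar standards in DMEM will give me supernatant concentrations. The figure will show each genotype's gain on stimulation, and the wild-type gain minus the knockout gain is my answer. I will put LDH and spike recovery beside it. The method has had little replication, so I want to see agreement across my littermate pairs before I trust it.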